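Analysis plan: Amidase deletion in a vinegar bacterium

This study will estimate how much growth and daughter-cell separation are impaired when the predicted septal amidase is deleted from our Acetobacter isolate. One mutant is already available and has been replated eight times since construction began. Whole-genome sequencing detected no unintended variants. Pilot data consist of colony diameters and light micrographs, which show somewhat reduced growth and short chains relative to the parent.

Primary material. Severity will be estimated from four new, independent mutants, frozen and scored on plates at first isolation. Poor growth or stickiness will not justify exclusion. The pilot strain is unsuitable because amidase defects can diminish greatly within about five platings despite an apparently unchanged genome.

Main comparison. Since that behaviour is known only qualitatively from one species, we will check for it here. Each mutant and the parent will undergo eight platings, with stocks saved at each. Earliest and final stocks will be assayed together after minimal regrowth. Passage totals will include construction.

Outcomes. Colony diameter, texture and chain length will be analysed separately, with each independent mutant as a replicate. We will show complete length distributions from gently handled samples, including clumps, and examine the upper tail.

Controls. Sequencing at both stages will screen for secondary mutations, and complementation will test attribution to the gene. Neither will count as evidence of phenotypic stability.

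Decision rule. For any trait that weakens, the earliest value will be primary and the final value will accompany it. Pilot data will be accepted for traits that hold steady. Adaptation within the founding colony will remain a stated limitation.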